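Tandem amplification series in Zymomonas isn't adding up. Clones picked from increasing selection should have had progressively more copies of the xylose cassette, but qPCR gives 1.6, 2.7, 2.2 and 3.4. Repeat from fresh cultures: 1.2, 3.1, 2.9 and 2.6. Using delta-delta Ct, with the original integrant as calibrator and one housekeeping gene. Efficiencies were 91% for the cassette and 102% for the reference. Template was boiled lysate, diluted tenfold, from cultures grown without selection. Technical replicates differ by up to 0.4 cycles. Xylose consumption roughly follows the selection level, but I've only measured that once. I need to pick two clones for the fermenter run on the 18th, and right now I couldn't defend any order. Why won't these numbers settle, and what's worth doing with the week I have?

Assay noise is probably swamping the differences: 0.4 cycles is about 30%, and crude lysate with unequal efficiencies adds bias. Tandem arrays can also shrink without selection. Only the first clone looks consistently lower.

1. On days 1 and 2, grow three cultures per clone from frozen stocks under selection, plus the calibrator. Harvest at matched density, freeze stocks and purify DNA. Replication raises copies near the origin, and your calibrator only cancels this if it is growing similarly.
2. On day 3, run triplicate qPCR with standard curves and efficiency correction, aiming for replicates within 0.2 cycles. If available, ddPCR on digested DNA resolves copies better. If cultures still disagree, try a reference within about 10 kb of the array, outside the amplified region.
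3. On days 3 to 6, measure xylose consumption and ethanol yield in triplicate in fermenter medium without selection. Recheck copy number afterwards to reveal instability.

Choose the two best fermenters that hold their copies. If time runs out, rank on replicated xylose consumption alone.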